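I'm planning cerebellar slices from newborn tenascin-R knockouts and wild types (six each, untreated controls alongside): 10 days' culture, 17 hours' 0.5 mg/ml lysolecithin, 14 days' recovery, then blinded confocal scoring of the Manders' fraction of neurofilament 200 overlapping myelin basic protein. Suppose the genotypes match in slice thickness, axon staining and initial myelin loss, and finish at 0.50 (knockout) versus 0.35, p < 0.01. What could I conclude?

Your score is the fraction of axonal signal that coincides with myelin basic protein, so I'd first ask whether it could rise without more myelin. Fewer surviving axons would shrink the denominator, and thicker slices could change antibody penetration and chance overlap. Going from 0.35 to 0.50 is an increase of about 43%, which would take roughly 30% less axonal signal if the overlapping amount were unchanged. Your matched axon staining and thickness make that unlikely, and matched initial loss argues against the knockouts simply having a milder lesion.

Myelin debris or oligodendrocyte processes touching axons can also count as overlap. However, debris would have to persist for two weeks, lie along axons and be much more abundant in the knockout to explain this gap. That is unlikely after equal injury, and you can look for continuous sheaths in the same confocal stacks.

The other consideration is that newborn slices are still developing, so the myelin made during recovery includes some first-time wrapping alongside replacement. Your untreated slices show how much that matters. If the genotypes are similar at the final time point, the advantage is particular to recovery from injury. If untreated knockouts are ahead by a similar proportion, it reflects a general increase in myelination. Either way, the treated knockouts have regained more coverage.

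You could reasonably conclude that lacking tenascin-R improves myelin recovery after lysolecithin in cerebellar slices, consistent with tenascin-R normally restraining remyelination. Report it as 15 percentage points more axonal overlap with myelin basic protein at 14 days, alongside each genotype's untreated value. The experiment wouldn't tell you whether precursor recruitment, differentiation or wrapping is responsible, or whether the same holds in adult animals. Caspr staining of paranodes or electron microscopy would be a useful extension if you want to claim mature, compact sheaths.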